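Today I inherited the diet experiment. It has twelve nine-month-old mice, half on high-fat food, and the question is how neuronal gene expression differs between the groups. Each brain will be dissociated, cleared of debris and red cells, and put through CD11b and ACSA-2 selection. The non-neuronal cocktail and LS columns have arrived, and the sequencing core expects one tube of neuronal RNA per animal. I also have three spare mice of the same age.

My neuron tube will really contain whatever the magnet fails to hold. The cocktail can give 90% purity or more, yet it sometimes misses endothelial cells or oligodendrocytes, and neither glial selection targets vessels. If carryover differs between diets, I could mistake it for gene regulation. Experience differs between laboratories, so the spare mice go first.

I will work in ice-cold DPBS with calcium, magnesium and 0.5% BSA.

1. I will spin the ACSA-2-negative cells at 300 × g for 10 minutes at 4°C and resuspend them in 80 µL.
2. I will add 20 µL of cocktail and leave it for 5 minutes at 2–8°C.
3. Without washing, I will add 20 µL of anti-biotin MicroBeads and wait 12 minutes at 2–8°C.
4. I will top up to 500 µL, load a rinsed LS column in the magnet, and keep the flow-through plus two 1 mL washes.

RT-qPCR then decides what changes. Against Map2 and Tubb3, I will measure Pecam1 and Cldn5 for endothelium, Olig2 for oligodendrocytes, Aif1 and Gfap for other glia, and Kcnj8 and Rgs5 for pericytes.

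If oligodendrocytes remain, I will try anti-O4 MicroBeads ahead of the cocktail. If endothelium remains, 10 µL of CD31 MicroBeads go in at step 3, although they will not target pericytes. Their benefit is poorly documented, so I will split a suspension, pooling brains if needed, and run it both ways. Ct(Cldn5) − Ct(Map2) should rise, with each cycle meaning about half the relative endothelial signal. If contamination lingers, I will titrate the beads while counting recovered neurons.

I might get only a few tens of thousands of cells, or more than ten times that. If I cannot count on roughly 100 ng of RNA, all twelve samples will get 3′-end libraries with unique molecular identifiers, and I will accept that rare transcripts may be missed.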